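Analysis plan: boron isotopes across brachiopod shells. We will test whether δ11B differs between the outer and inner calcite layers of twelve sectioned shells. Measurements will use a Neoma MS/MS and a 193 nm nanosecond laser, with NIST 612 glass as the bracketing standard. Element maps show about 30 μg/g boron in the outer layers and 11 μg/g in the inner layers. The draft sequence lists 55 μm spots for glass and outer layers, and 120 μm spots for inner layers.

The draft settings will be replaced by a single diameter for both layers and the glass. With this instrument, carbonate δ11B is expected to read high when its beam exceeds the standard's, the reverse of the plasma-loading prediction. Widening only the inner spots could therefore create the very layer contrast we are testing.

The inner layer will set the size. We will start at 80 μm, 4.5 J/cm² and 12 Hz, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Any adjustment will apply to every material. All will be ablated as spots, with no compensation for ablation rate.

Because the effect is documented for few materials, we will measure it locally. With glass fixed at 80 μm, a homogeneous calcite will be run in triplicate at 55, 80 and 120 μm. We will plot δ11B(d) − δ11B(80 μm) against (d/80)², as a diagnostic only.

The skimmer cone will be cleaned between sessions. Layers will be compared only when secondary carbonates agree with accepted values within combined uncertainty and show no offset trend with signal or B/Ca.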